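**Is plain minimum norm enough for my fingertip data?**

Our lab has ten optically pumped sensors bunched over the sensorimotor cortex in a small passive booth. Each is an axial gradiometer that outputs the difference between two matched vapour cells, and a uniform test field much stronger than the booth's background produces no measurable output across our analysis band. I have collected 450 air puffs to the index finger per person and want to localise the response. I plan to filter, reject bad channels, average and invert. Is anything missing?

**Best answer:** Filtering, averaging and inverting can fall short with clustered magnetometers in a passive booth, because leftover uniform interference can bury the response and shift its apparent source. Homogeneous field correction is then worth testing, even at the price of half the amplitude.

Your gradiometers, though, already reject uniform fields, as your test field confirms. Projecting out those patterns would discard brain signal to solve a problem your hardware has dealt with. Go ahead with your plan, making sure that the forward model represents both cells of each sensor.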